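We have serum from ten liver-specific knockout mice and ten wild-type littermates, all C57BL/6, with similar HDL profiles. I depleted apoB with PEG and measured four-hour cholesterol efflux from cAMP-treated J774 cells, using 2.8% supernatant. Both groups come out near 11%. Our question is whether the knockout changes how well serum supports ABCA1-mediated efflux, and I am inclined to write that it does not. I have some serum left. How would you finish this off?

Your acceptor is mouse serum, so probably only about 1 of those 11 percentage points comes from ABCA1. The substantial share familiar from human serum would be a severalfold overestimate. Your knockout could halve the ABCA1 component and leave the totals looking alike.

Rerun each serum for four hours on cells pretreated for 16-18 hours with and without 0.3 mM cpt-cAMP, using at least three wells per condition. Calculate 100 × medium counts / (medium + cell counts), remove each condition's serum-free blank, and subtract untreated from treated. Retain any negative results. Check induction with lipid-free apoA-I, which should respond severalfold.

Expect differences of 0-2 points, although that range has a narrow evidence base and your measurements take priority. Pilot a few sera to see how many wells and mice you need to resolve a fraction of a point. Then compare genotypes using one difference per mouse, giving a confidence interval and both totals.

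Until then, write that total efflux was similar and that the ABCA1 share was unmeasured but probably small.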